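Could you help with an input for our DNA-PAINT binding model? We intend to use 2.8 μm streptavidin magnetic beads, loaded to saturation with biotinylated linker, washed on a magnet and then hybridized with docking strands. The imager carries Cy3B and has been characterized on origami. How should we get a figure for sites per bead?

Notice that you are filling a surface and then asking two more molecules to find their way in. Wherever that is required, the amount a surface holds may far exceed the amount that works. If docking strands or imagers are kept out here, a datasheet figure will make your model predict too much binding.

Similarly prepared 1 μm beads can offer hundreds of sites against a nominal 300,000. Crowding might explain it, but that is untested, and your product could differ.

So measure it. Capture the entire bead using inclined light and astigmatic detection, aiming for one event per site: about 500 pM for 30 minutes at 10⁶ M⁻¹ s⁻¹. Check that noncomplementary beads give far fewer events. Count individual events, simulate how that count depends on site number, and read each bead's number off the curve. Keep the same on-rate in your model.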